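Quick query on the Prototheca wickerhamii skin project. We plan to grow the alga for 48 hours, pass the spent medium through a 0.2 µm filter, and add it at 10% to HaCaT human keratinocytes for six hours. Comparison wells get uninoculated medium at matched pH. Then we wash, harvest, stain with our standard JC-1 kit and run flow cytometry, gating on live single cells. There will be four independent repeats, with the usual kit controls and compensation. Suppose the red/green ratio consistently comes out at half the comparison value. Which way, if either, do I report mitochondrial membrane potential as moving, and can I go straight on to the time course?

It helps to begin with what the dye does. JC-1 carries a positive charge, so it collects inside mitochondria, whose interior is negative. When concentrated there, it forms aggregates that glow red, while the more dilute dye glows green. Less red relative to green therefore normally means that the mitochondria are holding a weaker potential.

Next, consider whether something from the alga could imitate that change. The filter removes algal cells, so they cannot take up dye or be counted as keratinocytes. Prototheca also lacks chlorophyll, so that source of red fluorescence is absent. Because you wash before staining, little spent medium remains to bind the dye or alter its colour. A secreted substance could conceivably affect dye loading, but nothing here points to one, and halving the ratio is a substantial change.

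The cells and their handling deserve a thought too. Dying cells lose potential, and clumps distort fluorescence, but your live single-cell gate deals with most of both. Harvesting can stress keratinocytes, yet the comparison wells go through the same steps. You have matched the pH, and with 90% of the culture medium unchanged, nutrients used up by the alga are unlikely to matter over six hours. Compensation handles green light spilling into the red channel, while the kit's depolarising control shows that the stain responds in the expected direction.

Finally, four independent repeats that agree make a staining accident unlikely. The ratio is not a linear voltage scale, so its size is best given as the fluorescence measurement it is.

Report that the spent medium lowered mitochondrial membrane potential, meaning that it depolarised the mitochondria, with the JC-1 red/green ratio falling to about half the comparison value. With your kit controls behaving normally, I would be confident in that direction. You can go straight on to the time course using the same method.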